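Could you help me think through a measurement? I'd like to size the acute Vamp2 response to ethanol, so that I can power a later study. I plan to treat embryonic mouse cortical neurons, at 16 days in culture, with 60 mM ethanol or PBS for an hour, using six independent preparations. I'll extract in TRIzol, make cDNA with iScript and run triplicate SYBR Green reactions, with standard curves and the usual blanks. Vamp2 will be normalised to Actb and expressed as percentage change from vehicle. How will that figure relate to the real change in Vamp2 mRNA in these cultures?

SYBR Green responds to double-stranded DNA, so the final figure reflects amplifiable Vamp2 template relative to Actb template. Differences in RNA recovery and overall reverse transcription largely cancel in that ratio, while the standard curves account for amplification efficiency.

If Vamp2 did not respond at all, an apparent change could still arise from movement in Actb. A false 50% rise, however, would require Actb to fall by a third within an hour. Actb mRNA is abundant and has a half-life of many hours, so even complete transcriptional arrest would remove only roughly 5 to 15% in that time. Ethanol at 60 mM is unlikely to approach such an arrest, or to induce enough Actb to hide a substantial response. Reference drift matters more for prolonged exposures or very small effects.

Signal could also come from primer dimers or residual genomic DNA, which would add background and could compress a real change. Both transcripts are plentiful in mature cortical cultures, so these contributions should be minor. Melt curves and the no-template and no-reverse-transcriptase blanks would expose them, and a blank trailing by seven cycles represents under 1% of the signal. With no true response, the result should therefore scatter around zero.

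The percentage change should be a fair estimate of the real change in culture-wide Vamp2 mRNA at one hour, without important bias in either direction. For powering the later study, the appropriate inputs are the mean and standard deviation of the six paired log ratios, allowing for the uncertainty in both.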